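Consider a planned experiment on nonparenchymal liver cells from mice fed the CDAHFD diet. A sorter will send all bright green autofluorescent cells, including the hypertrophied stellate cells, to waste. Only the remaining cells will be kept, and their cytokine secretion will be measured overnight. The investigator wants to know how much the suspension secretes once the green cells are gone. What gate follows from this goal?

Start from what produces the signal. Intact, droplet-bearing stellate cells are bright green, and so are opaque cells without discrete droplets. The opaque form dominates the highest side-scatter band, which matters when you want to recover intact stellate cells.

Here, both forms go to waste. Since both are bright, one fluorescence threshold removes them together, and their proportions have no bearing on the gate. It follows that a scatter cap adds nothing. Gate singlets, reject bright events at every scatter level, and keep the dim cells, confirming depletion by routine reanalysis.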